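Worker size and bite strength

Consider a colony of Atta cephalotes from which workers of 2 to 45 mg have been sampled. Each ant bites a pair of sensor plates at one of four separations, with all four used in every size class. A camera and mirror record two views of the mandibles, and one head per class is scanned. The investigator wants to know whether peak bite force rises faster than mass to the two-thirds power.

The answer depends on how far each worker was from its own best opening angle. A large ant can bite at a narrower angle than a small one and still be further from its optimum. One curve for the whole colony can then flatten a slope that ought to steepen.

1. Standardise to tip force. Divide by the cosine of sensor misalignment, multiply by contact out-lever over tip out-lever, and correct for sensor leverage.
2. Rotate each scanned mandible geometrically to predict force from fibre length, pennation and leverage. For muscle stress, use 1.16 MPa × exp[−5.34(1 − L/Lopt)²], where L/Lopt is fibre length relative to its optimum.
3. Fit the angle at which L equals Lopt within each class, and regress it on mass. Adopt a common value only if the data justify it.
4. Divide every force by f, the fraction of peak predicted for that size and angle. The exponent changes by minus the slope of log f on log mass.

Support for the shift is limited to one species and assumes maximal activation. Confirm that your trend survives omitting sparse classes and that residuals are unrelated to angle.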